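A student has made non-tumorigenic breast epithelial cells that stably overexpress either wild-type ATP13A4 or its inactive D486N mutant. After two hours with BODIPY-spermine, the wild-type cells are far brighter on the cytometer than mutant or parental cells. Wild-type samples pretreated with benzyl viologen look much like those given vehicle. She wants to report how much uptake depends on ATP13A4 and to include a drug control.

**1. Does vehicle minus drug give the ATP13A4 contribution?**

No. That subtraction would give almost zero, although the gap between wild type and mutant shows substantial transport. Benzyl viologen can inhibit native uptake in one line yet spare uptake driven by overexpressed ATP13A4 in another. She should use wild-type vehicle minus mutant vehicle.

**2. Which blocker should she use, and how?**

She should use methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake. All three lines receive 10 µM MGBG or vehicle for 30 minutes, followed by 1 µM probe for two hours. After washing, she measures mean fluorescence and subtracts background. The fraction blocked is 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

**3. What should she expect and check?**

Wild-type fluorescence should fall, perhaps only partly, while the other lines barely change. She must check viability because overexpression sensitizes cells to MGBG. The compound is not specific to ATP13A4 and also inhibits polyamine synthesis, so the mutant comparison remains her evidence for the transporter's role.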